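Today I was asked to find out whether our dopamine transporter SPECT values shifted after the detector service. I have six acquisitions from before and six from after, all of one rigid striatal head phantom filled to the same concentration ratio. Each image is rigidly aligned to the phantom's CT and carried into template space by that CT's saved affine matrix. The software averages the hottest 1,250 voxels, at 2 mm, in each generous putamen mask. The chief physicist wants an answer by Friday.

Could the fixed count distort this comparison? It causes trouble when heads of different sizes are fitted to one template. Human striatal volume goes roughly as intracranial volume^0.4, so small heads emerge with oversized striata, and a set number of hottest voxels overstates their binding. For a patient series, I would multiply the count by DET^0.6, with DET being the native-to-template determinant.

These twelve images show one object and share one affine matrix. The rigid step changes no volumes, so both DET and the registered putamen volume are identical throughout. Nothing about head size can differ between the two sets, and I will keep 1,250 voxels.

I will confirm that acquisition and reconstruction settings match, check the fill records, and inspect the alignments. Then I will calculate each side's binding ratio as the hottest-voxel mean divided by reference uptake, minus one. My report will give the mean change after servicing, with its confidence interval, alongside our quality-control tolerance. A shift beyond that tolerance goes back to the service engineer.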